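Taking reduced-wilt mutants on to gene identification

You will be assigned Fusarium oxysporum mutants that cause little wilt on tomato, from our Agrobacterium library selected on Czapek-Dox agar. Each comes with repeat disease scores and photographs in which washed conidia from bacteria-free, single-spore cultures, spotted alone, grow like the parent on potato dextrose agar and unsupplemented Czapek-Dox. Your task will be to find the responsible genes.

1. Accept the strains for mapping. Nutritional defects are a concern when the only evidence of growth on minimal medium is the original selection plate, which can yield mutants unable to grow there alone. These strains already grow normally as purified, washed spores without supplements, so auxotrophy is reasonably excluded and no further growth test is needed.
2. Extract DNA from the single-spore stock, so that the genotype belongs to the strain on record.
3. Determine the number of T-DNA insertions, because each is a candidate cause.
4. Recover the flanking DNA by TAIL-PCR or genome sequencing. Locate both junctions, since integration can delete or rearrange neighbouring DNA.
5. Reintroduce the intact candidate gene with its own promoter, or delete it independently in the parent. This separates its effect from unrelated changes acquired during transformation.
6. Score the new strain alongside the parent and original mutant, so that all share the same conditions. If complementation restores the parent's phenotype, or deletion reproduces the mutant's, record the gene as required for full disease.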